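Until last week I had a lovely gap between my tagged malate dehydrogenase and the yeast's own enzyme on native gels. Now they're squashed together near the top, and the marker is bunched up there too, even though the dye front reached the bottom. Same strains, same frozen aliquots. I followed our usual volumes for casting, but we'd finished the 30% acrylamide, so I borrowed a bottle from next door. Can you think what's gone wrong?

The borrowed bottle was probably 40% acrylamide. Your usual volumes would make the gel a third more concentrated, turning a 7.5% gel into 10%, for example. That holds back the proteins and marker while the small dye still runs to the bottom.

Check the label for both concentration and acrylamide to bis ratio. If it says 40%, use three quarters of your usual volume and make up the difference with water, in both the resolving and stacking gels. Every 4 mL of the old stock becomes 3 mL plus 1 mL of water, with buffer, APS and TEMED unchanged.

The ratio is the other suspect, and both could differ. A 19:1 stock, common for nucleic acids, gives tighter pores than 29:1 or 37.5:1, so in that case find a bottle matching your old one. If both numbers already match, remake the gel and running buffers and check the gel buffer's pH.

Run the marker and one sample on the new gel before committing more aliquots. Once the marker spreads out as it used to, your gap should be back.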